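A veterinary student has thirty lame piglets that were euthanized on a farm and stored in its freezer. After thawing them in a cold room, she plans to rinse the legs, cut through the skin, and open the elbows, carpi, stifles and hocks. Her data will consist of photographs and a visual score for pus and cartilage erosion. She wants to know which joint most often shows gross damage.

**1. When does cutting through thawed skin distort joint findings?**

It does so when joints are cultured, because skin bacteria can reach the swab. That work needs alcohol before flaming, plus control joints.

**2. Does that concern apply to her project?**

No. She records only visible lesions, and bacteria introduced during dissection cannot produce pus or erosions in that time.

**3. How should she proceed?**

She should rinse, open, photograph and score as planned. For each joint type, she then divides the number damaged by the number examined.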